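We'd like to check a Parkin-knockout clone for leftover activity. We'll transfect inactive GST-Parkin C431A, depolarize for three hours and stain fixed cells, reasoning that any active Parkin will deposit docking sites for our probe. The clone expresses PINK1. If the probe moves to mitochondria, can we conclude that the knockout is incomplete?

Your test relies on a mutant keeping its defect after tagging, but an attachment changes a protein's interactions and can worsen or conceal a weakness. In yeast, an uninduced degradation tag makes the impaired kinase allele dbf2-2 lethal, probably by reducing its activity further.

With Parkin, the weakness is concealed. Dimeric GST lets C431A accumulate without any Parkin-driven feedback, probably through multivalent binding to the little phospho-ubiquitin that PINK1 makes anyway. You could discard a perfectly good knockout.

Use HA-C431A, which is recruited poorly on its own. Test both tags in a verified Parkin-free line, with and without added active Parkin. GST should translocate in both, whereas a useful probe must distinguish them. Confirm your clone by sequencing and immunoblotting.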